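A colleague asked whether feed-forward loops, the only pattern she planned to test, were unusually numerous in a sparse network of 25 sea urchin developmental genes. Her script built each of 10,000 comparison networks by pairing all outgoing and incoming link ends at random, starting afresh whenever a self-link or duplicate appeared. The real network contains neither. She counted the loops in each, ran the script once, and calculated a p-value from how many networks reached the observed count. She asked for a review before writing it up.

Her analysis can go ahead as it stands. A single run is a concern when random networks come from edge switching, where each is a modified copy of its predecessor. Such a chain can linger among similar networks, making the null distribution too narrow and the significance unrepeatable. Several separately seeded chains are then needed.

Her script, however, builds every network from scratch and discards invalid attempts entirely. That is exact independent sampling, so there is no chain to become trapped, and her 10,000 networks really are 10,000 independent draws. Comparing chains would add nothing beyond a larger sample.

The rest is routine. She counted loops directly, which matches her question about how numerous they are, and one pattern chosen in advance needs no multiple-testing correction. With b networks matching or exceeding the real count, she should report p = (b + 1)/10,001, which cannot fall below about 0.0001. Alongside it she should describe the sampler and give the fold enrichment, the observed count divided by the random mean.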